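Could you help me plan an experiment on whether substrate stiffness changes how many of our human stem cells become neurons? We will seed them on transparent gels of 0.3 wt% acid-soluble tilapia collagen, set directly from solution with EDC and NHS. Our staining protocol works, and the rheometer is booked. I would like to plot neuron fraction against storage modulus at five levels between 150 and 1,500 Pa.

The moduli on your plot will arise from chemical crosslinks, so the recipe decides whether you get five distinct levels. Fix NHS at one tenth of the EDC molarity, since the customary half makes stiffness respond irregularly. Without neutralizing the collagen, cast at 22, 37, 53, 77 and 100 mM EDC, which should cover your range in roughly even steps. Going down to 10 mM leaves an unstable layer, while exceeding 100 mM adds little. The middle doses are interpolated, so measure your own gels before washing, coating with vitronectin and seeding.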